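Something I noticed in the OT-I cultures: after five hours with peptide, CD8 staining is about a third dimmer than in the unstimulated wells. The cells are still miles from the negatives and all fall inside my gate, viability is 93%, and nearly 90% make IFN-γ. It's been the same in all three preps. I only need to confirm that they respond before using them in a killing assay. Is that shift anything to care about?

No, that shift is normal. T cells internalize some CD8 along with the TCR when they recognize antigen, and a drop of about a third after five hours with peptide is what you'd expect. With the cells all inside your gate, 93% viability and nearly 90% making IFN-γ across three preps, you have confirmed that they respond. Go ahead with the killing assay.

Use cells from the culture that haven't been through the five-hour test, since those wells have just been restimulated and presumably contain brefeldin A or monensin. Effectors taken about five to seven days after initial activation and expanded in IL-2 usually kill well.

A good starting setup is to pulse targets with 1 µg/mL of the OVA peptide for an hour at 37°C, then wash them three times so that free peptide doesn't load the control targets or the T cells themselves. Label pulsed and unpulsed targets with high and low concentrations of CFSE or CellTrace Violet, mix them equally, and plate about 10,000 of each per round-bottom well. Add OT-I cells at effector-to-target ratios from 10:1 down to about 0.3:1, in triplicate, and read after four to six hours with a viability dye. Include wells without effectors, and calculate specific killing from the ratio of live pulsed to unpulsed targets relative to those wells.

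EL4 cells are convenient targets for this. If you're using an OVA-expressing tumor line instead, compare it with the parental line and allow an overnight incubation, because it presents less antigen. B16-OVA in particular benefits from overnight IFN-γ pretreatment to raise MHC class I.

CD8 will probably dim again when the cells meet their targets, so use the target dye to tell the two populations apart.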